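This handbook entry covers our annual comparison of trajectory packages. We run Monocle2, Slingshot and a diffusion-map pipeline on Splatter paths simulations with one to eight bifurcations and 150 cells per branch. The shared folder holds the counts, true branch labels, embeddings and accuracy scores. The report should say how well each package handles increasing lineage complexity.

1. Measure the share of nearest-neighbour links connecting branches with no common branchpoint, in normalized counts and every embedding. Splatter lets branches fold back, so larger trees acquire false connections.
2. Plot that share against bifurcation number and choose a cutoff. None is validated, so confirm yours on embeddings coloured by branch.
3. Compare packages below the cutoff and list other levels separately. False connections hurt packages unequally, so raw scores confuse overlap tolerance with handling complexity.
4. Repeat these steps using PROSSTT. An advantage seen with only one simulator may reflect its construction.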